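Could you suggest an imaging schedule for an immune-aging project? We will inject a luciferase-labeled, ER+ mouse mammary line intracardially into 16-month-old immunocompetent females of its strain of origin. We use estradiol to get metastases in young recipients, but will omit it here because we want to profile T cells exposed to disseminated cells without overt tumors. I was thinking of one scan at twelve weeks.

First find out whether these mice stay free of overt tumors. Estradiol-driven human breast cancer cells can metastasize unsupplemented in aged immunodeficient mice, though this is unestablished in immunocompetent hosts. Such growth would confound your T-cell profiles.

Follow aged and young ovariectomized recipients without estradiol for three to four months, repeatedly imaging head and body separately. If tumors grow in the aged mice, schedule sampling from their time course. If neither group develops disease, verify the cells in young supplemented animals. Meanwhile, set monitoring and humane endpoints for systemic disease.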